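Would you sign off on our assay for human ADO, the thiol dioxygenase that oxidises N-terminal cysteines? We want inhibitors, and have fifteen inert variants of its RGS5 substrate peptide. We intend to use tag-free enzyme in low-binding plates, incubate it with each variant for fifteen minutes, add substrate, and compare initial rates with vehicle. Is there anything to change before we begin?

You are giving a near copy of the substrate a head start. An enzyme can be conditioned by what it binds, even when no chemistry follows, and may still be in that condition when the assay begins.

ADO's plant relative PCO4 can become several times faster after waiting with unreactive mimics, enough for an inhibitor to pass as an activator. The cause is probably a change in conformation. I can't say that ADO does likewise, but if it does, your fifteen minutes could hide the very peptides you want.

Check a few variants before committing the set. Add each together with substrate in some wells, and ahead of substrate in others, with vehicle and an unrelated peptide for both orders. Express rates relative to the corresponding vehicle. A higher ratio after the wait, beyond any rise with the unrelated peptide, suggests priming, while a lower one suggests slow inhibition. Agreement lets you keep the present plan. If you see priming, screen by simultaneous addition and study preincubation separately.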